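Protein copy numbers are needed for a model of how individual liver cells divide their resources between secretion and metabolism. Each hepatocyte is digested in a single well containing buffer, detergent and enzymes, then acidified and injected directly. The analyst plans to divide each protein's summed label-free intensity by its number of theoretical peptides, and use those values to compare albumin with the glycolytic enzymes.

That calculation would probably understate albumin. If n theoretical peptides give similar signals but c contain cysteines hidden by disulfides or oxidation, the estimate shrinks to roughly (n − c)/n of its proper value. Albumin's c is large.

Recovering those peptides requires free thiols, so include fresh 1 mM dithiothreitol during digestion. Thiols reoxidize mainly when deprotonated, so prompt acidification to pH 2 and cold storage until injection replace alkylation. Cysteine therefore must be searched unmodified.

Outcomes differ among laboratories, so verify cysteine coverage and total identifications against dithiothreitol-free wells before modeling.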